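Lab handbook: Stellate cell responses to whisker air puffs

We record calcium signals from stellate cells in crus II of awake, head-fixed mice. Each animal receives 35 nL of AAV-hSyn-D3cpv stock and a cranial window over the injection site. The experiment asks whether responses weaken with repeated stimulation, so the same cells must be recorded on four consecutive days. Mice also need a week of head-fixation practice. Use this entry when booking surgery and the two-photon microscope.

1. Fit the headplate and train before injecting. These cells are bright by days 3–4 but last only until about day 6, so waiting the usual three weeks misses them.
2. Give 15% mannitol (30 mL/kg, intraperitoneally) 15 minutes before the virus, extending that to about day 12.
3. Count backward from a cautious day-10 deadline, with injection as day 0. Four daily sessions must start by day 7. Book days 5–8, allowing recovery.
4. Pilot first, because evidence for these timings is thin. Finish two to three days before axons bead.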